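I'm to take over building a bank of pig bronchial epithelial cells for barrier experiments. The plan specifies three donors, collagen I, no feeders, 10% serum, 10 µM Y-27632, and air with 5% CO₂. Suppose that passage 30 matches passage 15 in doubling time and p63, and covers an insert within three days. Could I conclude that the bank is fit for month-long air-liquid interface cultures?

Everything on that list is observed before the cells attempt the job I need done. A process can start normally and fail further along, so counting good starts inflates the successes. I'm reminded of Hydra, where gadolinium multiplies the cups that cells use to gulp fluid without detectably adding dye-filled vesicles. Possibly the cups stall, or the dye goes unseen.

My confluent inserts would be the cups, and a lasting barrier the vesicles. I could conclude that the cells divide and attach, but I might be approving a freezer full of unusable vials.

Here there is a specific reason to expect that. After about 30 passages at ambient oxygen, these cells almost always detach within roughly two weeks of airlift. Cells expanded at 2% O₂ look no different but can hold together. Nobody knows why, and lowering oxygen only for differentiation doesn't help.

So I'll change the plan to 2% O₂ and 5% CO₂ from isolation, then differentiate at ambient oxygen with Y-27632 still present. Before signing off the bank, I'll follow passage-30 inserts from each donor for the full month, looking for sustained resistance and staining for cilia and mucins.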